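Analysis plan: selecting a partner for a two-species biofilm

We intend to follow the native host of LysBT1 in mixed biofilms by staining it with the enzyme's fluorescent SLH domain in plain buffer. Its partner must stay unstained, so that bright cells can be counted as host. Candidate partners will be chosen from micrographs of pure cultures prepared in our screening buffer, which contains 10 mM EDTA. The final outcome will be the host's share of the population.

Every candidate will also be screened without EDTA, at identical exposure and alongside host and tag-only controls. Geobacillus stearothermophilus and E. coli BL21(DE3) are dark with this probe in 10 mM EDTA yet label without it. Either would pass the original screen and then be counted as host, inflating its share. It is uncertain whether EDTA removes their ligand or cations needed for attachment, but even nonspecific labeling would corrupt our counts. We will accept only partners that remain dark in both buffers while the host labels.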